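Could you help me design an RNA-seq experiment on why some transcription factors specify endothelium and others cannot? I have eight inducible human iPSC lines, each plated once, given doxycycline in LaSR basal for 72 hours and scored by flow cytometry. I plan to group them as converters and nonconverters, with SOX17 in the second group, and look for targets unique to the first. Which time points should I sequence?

Retest your groups for passaging and medium effects before sequencing anything, since a "nonconverter" may only reflect its culture conditions. Run all eight in plain DMEM/F12, mTeSR and LaSR basal, keeping growth factors constant. On day 2, leave half the wells alone and replate the rest at about 18,000 cells/cm² on laminin-511 fragment with doxycycline and 5 µM Y-27632. Replating can move SOX17 from almost no VE-cadherin to around two cells in five, depending on the line, while DMEM/F12 can roughly triple ETV2 conversion over LaSR. Assign groups from those scores, then choose time points.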